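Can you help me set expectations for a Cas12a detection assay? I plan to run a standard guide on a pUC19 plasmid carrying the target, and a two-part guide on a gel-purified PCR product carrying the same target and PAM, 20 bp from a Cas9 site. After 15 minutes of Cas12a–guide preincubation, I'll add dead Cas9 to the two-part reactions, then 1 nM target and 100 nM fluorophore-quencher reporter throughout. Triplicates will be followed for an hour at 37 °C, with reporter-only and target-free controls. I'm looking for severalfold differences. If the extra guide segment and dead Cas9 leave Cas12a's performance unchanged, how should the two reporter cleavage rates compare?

Target format changes along with the guide, so could it produce a severalfold difference by itself? Supercoiling helps Cas12a unwind its target, so the plasmid may activate it somewhat sooner. But with a matched target, a good PAM and the usual excess of enzyme, both formats should be engaged within minutes of an hour-long run. Cas12a then cuts the target, releasing the supercoiling, and reporter turnover depends mainly on the number of activated complexes, which 1 nM target caps equally in both. Any head start should chiefly affect the initial lag. The background-subtracted slopes after that lag should therefore be about the same, roughly within twofold and short of the differences you're seeking.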